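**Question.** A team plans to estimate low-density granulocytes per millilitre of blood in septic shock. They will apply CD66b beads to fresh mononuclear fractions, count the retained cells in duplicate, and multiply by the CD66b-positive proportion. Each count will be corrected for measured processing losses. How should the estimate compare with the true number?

**Model answer.** Cells lost during washing would normally suggest an undercount, but the plan already corrects for them.

What remains is a census with only one criterion for membership. Outside the circumstances in which such a criterion was validated, other populations may meet it and swell the total. Primers meant for one diatom genus do this in Arctic water, where they also amplify a second genus and add a false species to the tally.

The beads are this team's primers, and septic blood is their Arctic. Multiplying by CD66b purity cannot remove unwanted cells that carry CD66b, so the estimate will tend to be high.

Specifically, the product in sepsis can include CD66b-low CD14⁺CD15⁻ monocytic cells in addition to CD66b-high granulocytes. Their share varies between patients, and the evidence is too thin for a standard correction. The team should stain every product for viability, CD66b and CD14, using a scatter gate wide enough for monocytes. They should multiply the live count by the CD66b-high CD14⁻ fraction, and list the monocytic count separately.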